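How can a large effect produce a small number?

Microbiologists can follow bacterial growth by the heat released. An additive may lower the cells' apparent affinity for nutrients while raising their maximal growth rate. The observed rate blends both, so it barely moves until the two are estimated separately, phase by phase.

Psychologists measure learning by how much people slow down when a practised sequence of targets is replaced. People start adapting within a few repetitions, so averaging the whole test block probably understates the initial disruption.

Both scores merge things that behave differently.

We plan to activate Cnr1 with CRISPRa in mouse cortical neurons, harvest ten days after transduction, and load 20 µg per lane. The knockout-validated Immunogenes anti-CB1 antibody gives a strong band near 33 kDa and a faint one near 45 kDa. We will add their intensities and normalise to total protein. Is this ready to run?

The plan adds distinguishable signals, and any that stays still will drag the combined fold change toward one.

| Case | Merged score | What obscures the change |
|---|---|---|
| Bacteria | Growth rate | An opposing parameter |
| Learning | Block average | Later, adapted responses |
| Blot | Band sum | A potentially constant band |

The blot is closer to the learning case, since the risk is dilution. Tripling a band that supplies a fifth of the signal raises the sum only 1.4-fold, making good activation look poor.

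Revise the analysis first. With this antibody, the 45 kDa band can rise two- to fivefold while the 33 kDa band stays essentially unchanged. Knockout validation shows dependence on the gene, without guaranteeing a response to extra transcription. Results differ between labs, so check the pattern in your cultures. Name the upper band as your primary readout beforehand, find each band's linear range by diluting lysate, and report each against its own control mean.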